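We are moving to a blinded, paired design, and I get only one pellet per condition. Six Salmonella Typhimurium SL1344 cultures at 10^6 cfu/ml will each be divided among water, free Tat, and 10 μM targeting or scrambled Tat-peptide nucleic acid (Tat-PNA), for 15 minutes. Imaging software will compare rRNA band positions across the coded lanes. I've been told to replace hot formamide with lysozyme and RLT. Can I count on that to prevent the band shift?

Yes. Those are the cells, dose and density in which it works, and pairing or coding the samples changes none of the chemistry. Hot formamide gives shifted 23S and 16S bands with both conjugates, while leaving water and free Tat samples normal. Your software would report that as a consistent treatment effect. Lysozyme followed by RLT gives normal bands, so you needn't spend pellets comparing methods.

Use 4–5 × 10^6 cfu per tube. After treatment, allow 10 minutes in RNAprotect Bacteria at room temperature and spin at 21,100 × g for 20 minutes at 4°C. Digest for 5 minutes at room temperature in TE, pH 8.0, with 0.5 mg/ml lysozyme, giving three 5-second vortexes. Follow with 3.5 volumes of RLT, ethanol to 60%, and a miRNeasy column. Which step prevents the shift is still an open question, so keep both lysozyme and RLT.

Process all 24 pellets this way, and give the software SYBR Gold images of 60–100 ng per lane on 6% polyacrylamide, 7 M urea gels.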